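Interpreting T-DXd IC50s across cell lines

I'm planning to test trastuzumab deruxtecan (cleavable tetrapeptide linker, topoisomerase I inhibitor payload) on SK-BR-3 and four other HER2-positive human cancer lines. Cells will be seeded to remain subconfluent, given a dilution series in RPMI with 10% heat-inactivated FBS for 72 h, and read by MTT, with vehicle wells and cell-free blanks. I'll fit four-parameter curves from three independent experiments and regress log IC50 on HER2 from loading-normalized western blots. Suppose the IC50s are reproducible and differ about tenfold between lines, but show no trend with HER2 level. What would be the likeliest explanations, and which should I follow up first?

Let's draw the chain: T-DXd binds surface HER2, enters the cell, reaches lysosomes and releases DXd, which traps topoisomerase I and damages replicating DNA. HER2 abundance governs only the start. With five lines that are all HER2-positive, we have a narrow range, and later steps can easily supply a tenfold spread. Our westerns also count intracellular HER2, so they only approximate what the antibody sees.

We should ask whether the assay itself creates the spread. At 72 h, slow lines have had few rounds of replication, and arrested cells still reduce MTT. Doubling times differing twofold could shift IC50s substantially, especially if curves plateau near half inhibition, so we should check plateaus and vehicle growth.

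Could payload released in the medium bypass HER2? The tetrapeptide linker is fairly stable in serum, so that is unlikely to dominate at low nanomolar doses. Nonspecific delivery would deserve a nonbinding DXd conjugate control if our IC50s approach 100 nM or more.

The likeliest explanation is differing sensitivity to the payload, reflecting proliferation rate, SLFN11, DNA repair or efflux, followed by differences in surface HER2, internalisation and lysosomal processing. We should first run free DXd on all five lines in the same assay, adding a day-zero reading for growth correction. If its IC50s track those of T-DXd, we have largely explained the spread. If they don't, we measure surface HER2 by flow cytometry, then uptake and cathepsin activity. The flat regression alone wouldn't show that killing is HER2-independent.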